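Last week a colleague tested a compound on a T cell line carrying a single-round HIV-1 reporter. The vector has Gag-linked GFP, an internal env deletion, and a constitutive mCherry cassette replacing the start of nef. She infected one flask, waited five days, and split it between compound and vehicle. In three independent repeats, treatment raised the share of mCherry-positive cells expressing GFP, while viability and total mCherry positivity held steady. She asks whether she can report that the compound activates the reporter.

Data like these arise because mCherry marks transduced cells, while GFP appears only when the LTR is transcribed and its unspliced RNA is exported. A red cell that turns green has therefore increased its viral gene expression.

The starting pool of red-only cells can be misleading when the constitutive cassette sits between the tat/rev coding exons. There it can starve the provirus of Tat and Rev, creating silence that calls for moving the cassette downstream. Her cassette replaces the start of nef, so it already lies beyond both second exons, and that cause is absent. Higher inoculum also lowers apparent latency, but both of her arms came from one infected flask.

She should go ahead with the usual analysis. For each sample, she divides double-positive cells by all mCherry-positive cells, then reports the paired treatment difference across repeats with its confidence interval. No rebuild is needed. Labs disagree about how much placement matters, and tat/rev RT-qPCR against the parent would check any future design. Her present conclusion stands for this reporter in this cell line.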